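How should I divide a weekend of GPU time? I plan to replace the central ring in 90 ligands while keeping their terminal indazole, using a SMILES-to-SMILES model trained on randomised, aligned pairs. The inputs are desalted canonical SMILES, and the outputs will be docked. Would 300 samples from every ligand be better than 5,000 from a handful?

Either budget assumes that the model will spare the right fragment, yet a sorting algorithm is deciding where that fragment appears. Generators taught on pairs with matching openings tend to retain early material, probably because they learn to begin by copying.

Wherever your indazole comes late, it risks being rewritten while the central ring survives. You could use up the weekend on irrelevant molecules and decide that replacements are scarce.

So lead with the part that must survive. Normally that is the shared core, but here it's the indazole. Shuffle atom numbers, write non-canonical SMILES, and keep one string per ligand whose output order starts with the indazole atoms. Don't force any prefix that reaches into the central ring. Spend the first hours checking that indazole retention beats the canonical inputs, then try both splits at a small, equal total budget and keep whichever gives more distinct indazole-bearing scaffolds overall, since a few hundred samples will probably find fewer per ligand but using more ligands may make up for it.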